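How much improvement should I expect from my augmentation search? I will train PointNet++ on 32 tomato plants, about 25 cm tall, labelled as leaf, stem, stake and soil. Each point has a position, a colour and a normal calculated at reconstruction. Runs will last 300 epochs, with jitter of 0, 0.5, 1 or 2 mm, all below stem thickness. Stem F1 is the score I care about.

Every value in your search keeps the data looking believable. With few examples, though, the trouble is often that a model can recognise each one individually, and a change mild enough to preserve its appearance probably preserves that shortcut too. A search confined to such changes can end before any benefit begins.

Your largest setting is only 0.8% of plant height, which leaves all 32 layouts intact. Expect four practically equal scores, with gaps of 0.02-0.03 counting as ties. You might then drop jitter as useless.

The useful range for clouds like these appears to be 4-11% of height, or about 10-28 mm on your plants. Organs lose their shape there, yet stem F1 can gain some 0.15. Treat that as a rough guide from sparse evidence, and expect less if you also stop early or add other augmentations.

Normalise height to one and replace your grid with σ = 0, 0.02, 0.04, 0.08 and 0.12, equivalent to 0, 5, 10, 20 and 30 mm. Redraw the Gaussian noise on each load, without clipping. Keep the original colours and normals, and evaluate on clean clouds. Average a few seeds, extend the grid if the top value is still gaining, and settle within the plateau.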